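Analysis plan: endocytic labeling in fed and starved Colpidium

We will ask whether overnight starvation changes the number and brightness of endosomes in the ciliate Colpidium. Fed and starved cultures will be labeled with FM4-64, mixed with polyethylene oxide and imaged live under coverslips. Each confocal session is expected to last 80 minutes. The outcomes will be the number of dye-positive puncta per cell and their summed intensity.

Being stationary will not be enough to qualify a cell for analysis. Tetrahymena thermophila held in polymer under a coverslip can develop apparent multivesicular phagosomes that accumulate FM4-64. The evidence, which is qualitative and comes from cadmium-induced GFP-Rab cells in dilute medium, indicates that affected cells grow more frequent with time, especially in polyethylene oxide. Whether Colpidium does this is an open question. If it does, unequal slide ages could masquerade as an effect of starvation.

First, we will inspect the dye channel in every cell, begin imaging promptly and log the time since mounting. These precautions cost little and will apply throughout.

Second, before excluding anything, we will split a labeled culture from each feeding condition, mounting half and leaving half swimming. At about 10, 30, 60 and 80 minutes, we will score 30–50 cells on the aging slide and 30–50 on a fresh mount for dye-filled multivesicular structures. The two samples share the same time since labeling but differ in time under the coverslip. Normal food vacuoles and posterior clumps of endosomes will not count against a cell.

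Third, if the structures are equally common in both samples, we will examine unlabeled and polymer-free cells before calling them an artifact. No uninduced control is needed because this study uses no induction.

Fourth, if they increase only on the aging slide, we will try retiring slides before affected cells become common, with the same age limit for fed and starved cultures.

Fifth, if that limit is impractical, we will quantify cells with few or no such structures. This has not been shown to improve accuracy and could remove a real response to starvation. We will therefore fix the rule beforehand, select on the dye channel with culture identities hidden, record rejections, and report both outcomes with and without affected cells.

If the structures remain rare through 80 minutes in both conditions, we will sample normally.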